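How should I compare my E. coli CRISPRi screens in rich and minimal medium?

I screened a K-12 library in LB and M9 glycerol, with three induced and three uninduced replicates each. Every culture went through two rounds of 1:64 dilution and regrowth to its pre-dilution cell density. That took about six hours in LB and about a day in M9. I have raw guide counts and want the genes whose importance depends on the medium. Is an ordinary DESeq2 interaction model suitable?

Yes, it is. The thing to check in such a comparison is whether the cultures went through different numbers of generations. When they do, log2 fold changes may scale nonlinearly because of plateaus or knockdown lag, and dividing by generations can manufacture medium-specific hits. That is when you would consider estimating strain doublings and aligning them with cyclic LOESS.

Your dilution scheme settles the question. Regrowing from a 1:64 dilution takes six doublings, and you did it twice, so every culture completed twelve generations. M9 simply took more hours to get there. You have no generation gap to correct, and forcing the screens into alignment could remove real, broad differences between the media.

Go ahead with the standard analysis:

1. Put the raw integer counts for all twelve samples in one matrix. Remove guides with poor coverage in the uninduced cultures.
2. Make a sample table with medium and induction as factors, using LB and uninduced as the reference levels.
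3. Run DESeq2 with ~ medium * induction and its normal size-factor normalization. The interaction is the induced-versus-uninduced log2 fold change in M9 minus the one in LB.
4. Test that coefficient with lfcThreshold=1 and keep adjusted P values below 0.05. This asks for more than a twofold difference in depletion over your twelve generations. Negative values mean that the knockdown costs more in M9.
5. Group the results by gene, giving most credit to genes supported by several guides.
6. Plot the two sets of fold changes against each other as a routine check. Nontargeting guides should lie near the origin. Set aside guides that fall to almost no reads in both media, since their costs cannot be compared.

Finally, build individual knockdowns for the hits you care about most and measure their growth rates in both media.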